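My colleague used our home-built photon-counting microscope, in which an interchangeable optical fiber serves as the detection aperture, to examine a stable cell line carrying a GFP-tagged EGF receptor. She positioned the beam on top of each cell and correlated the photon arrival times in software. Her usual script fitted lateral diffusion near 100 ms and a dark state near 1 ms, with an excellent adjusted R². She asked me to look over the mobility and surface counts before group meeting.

The 1 ms assignment needs testing before the counts are shown. The fiber acts as a confocal pinhole, so the detection volume is still around 2 µm long, against a membrane about 10 nm thick. Receptor on mobile internal membranes can cross that volume in a millisecond. Describing this as a dark state makes both the dark fraction and the surface population too large.

I recommend the following work on a few cells.

1. Refit using G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τ2D) + f/((1 + τ/τ3D)·√(1 + τ/(s²τ3D)))] + G∞. N is the apparent occupancy, T the dark fraction, f the fast share, and G∞ the baseline. Take the elongation s from a dye standard, and start τT at 10 µs, well short of τ3D.

2. Set the weighted residuals beside those from her script. Adjusted R² cannot reliably separate these models.

3. Most importantly, install a fiber with twice the core diameter, recalibrate, and measure at unchanged laser power. Both diffusion times should increase. If the millisecond time ignores the change in volume, her photophysical reading stands.

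4. Lower the focus into the cell. An internal source should raise f while leaving both diffusion coefficients steady.

5. If a suitable construct is available, label surface receptors alone with an impermeant dye. Most of the fast amplitude should disappear.

6. Probe cytosolic and membrane fractions for GFP. Finding only full-length receptor, all in the membrane fraction, points to internal membranes rather than cleaved tag.

If the checks agree, she should obtain each coefficient from D = w₀²/(4τD), using the calibrated lateral radius w₀, and call the faster component "fast intracellular diffusion." Vesicles are an unproven carrier, and f counts molecules only if both species are equally bright. The interpretation rests on transiently expressed adrenergic receptors, so these checks matter for her different receptor and stable line.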